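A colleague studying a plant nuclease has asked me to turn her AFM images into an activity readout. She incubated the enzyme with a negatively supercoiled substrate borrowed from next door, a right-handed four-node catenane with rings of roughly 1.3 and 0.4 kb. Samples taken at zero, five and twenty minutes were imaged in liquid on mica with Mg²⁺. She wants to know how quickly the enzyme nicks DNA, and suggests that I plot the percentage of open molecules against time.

What catches my eye is that her substrate consists of two small rings with a right-handed link. That link induces positive writhe in the larger ring. Once nicked, this ring can curl into a positive loop encircled by its partner, drawing the crossings together. Before nicking, negative supercoiling opposes the curl, and adsorption with Mg²⁺ removes most of the plectonemes that would have looked compact. Her open fraction could therefore fall as the enzyme works.

I need supercoiled and nicked single plasmids in her buffer to see how many crossings survive. If few do, I'll expect clustering to rise with nicking. I also need untreated and fully nicked catenane standards, verified on a gel, because the evidence covers just one geometry and the explanation lacks independent confirmation.

Then I'll count crossing regions and their branches, sorting everything into open, clustered, taut, bow-tie or unclassified. Untraceable molecules stay in, or I could be throwing away her product. If the standards differ clearly, I'll plot the clustered fraction over time against those two endpoints.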